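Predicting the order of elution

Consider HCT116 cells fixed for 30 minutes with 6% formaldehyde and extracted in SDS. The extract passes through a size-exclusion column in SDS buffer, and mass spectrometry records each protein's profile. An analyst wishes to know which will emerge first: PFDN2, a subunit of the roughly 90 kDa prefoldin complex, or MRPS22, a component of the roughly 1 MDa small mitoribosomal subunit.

Ranking by assembled mass puts MRPS22 first, but the reverse is more likely. Only covalently linked assemblies withstand SDS. Cytosolic prefoldin survives this fixation, whereas the small mitoribosomal subunit in the matrix, like most of matrix-facing Complex I, tends to dissociate. MRPS22 should therefore emerge later, near its own mass of about 40 kDa. Because evidence for this pattern is sparse, confirm crosslinking in each compartment. Run a known resident complex both natively and after fixation with SDS extraction, and rely on assembled masses only where it stays large in both.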